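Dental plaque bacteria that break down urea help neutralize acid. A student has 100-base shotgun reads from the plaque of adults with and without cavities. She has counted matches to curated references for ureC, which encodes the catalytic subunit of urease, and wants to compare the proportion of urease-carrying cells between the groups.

**1. Why is her count insufficient?**

A short read from another protein can match a perfectly valid reference. Such background can multiply a rare marker's apparent abundance and hide or invert a group difference. Taken alone, ureC gives a possible overestimate.

**2. What should she calculate?**

She should also count ureA and ureB, checking co-occurrence, gene fusions and copy numbers in oral reference genomes. Each gene yields a proportion: (hits ÷ length ÷ copies per carrier) ÷ mean (hits ÷ length) of universal single-copy genes. The three proportions should match within sampling scatter, come from the same taxa and shift together between groups.

**3. Suppose two genes rise in one group while the third falls. What can she conclude?**

She cannot yet claim a difference, because both rising genes could draw on the same suspect taxa. She should recompute using taxa found for all three and check surplus reads against a general database. Poor reference coverage of the low gene is also possible. Unresolved estimates should all appear in her report, with tentative preference for lower values from believable taxa.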